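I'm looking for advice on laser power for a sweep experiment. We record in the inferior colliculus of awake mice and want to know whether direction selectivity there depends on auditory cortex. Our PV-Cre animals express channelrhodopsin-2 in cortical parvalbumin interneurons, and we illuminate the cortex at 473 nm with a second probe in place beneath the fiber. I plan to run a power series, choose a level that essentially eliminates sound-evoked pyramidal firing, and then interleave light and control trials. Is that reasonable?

Yes, run the series. Power calibration becomes a special concern when light suppresses interneurons, because releasing recurrent excitation may abolish sensory responses and leave awake cortex lastingly bursty, control trials included. That risk is unquantified and differs between labs, so anyone removing inhibition should titrate from below and check their own light-off activity. Your channelrhodopsin excites the interneurons. You are adding inhibition, so that cause is absent, and your question requires cortical output to be thoroughly shut down.

1. Record baseline spontaneous activity and sweep responses at both sites. Make sure that the cortical probe reaches layers 5 and 6, where the projection to the colliculus originates.
2. Test a range of powers while playing sweeps. For putative pyramidal cells, calculate percentage suppression as 100 × (off − on)/off.
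3. Choose the lowest power that gives nearly complete suppression in the deep layers, since extra light adds heat and spread. Judge this from spikes, and confirm that the suppression covers auditory cortex.
4. Randomly interleave conditions across both sweep directions and several rates. Turn the light on shortly before the sound, hold it through the response window, and ramp it down to reduce rebound firing. Allow activity to recover between trials.
5. For each collicular unit, subtract the presound baseline separately in each condition and set negative responses to zero. Compare |U − D|/(U + D), where U and D are responses to upward and downward sweeps. The index is undefined when both are zero, so report those units separately.
6. Make the usual checks that light-off responses remain stable across the session, and repeat the illumination in opsin-free mice to control for heat and visible light.

Summarize the effect by animal. If cortex is demonstrably silenced and collicular selectivity holds steady within narrow confidence limits, you can conclude that it needs little ongoing cortical input under these conditions.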